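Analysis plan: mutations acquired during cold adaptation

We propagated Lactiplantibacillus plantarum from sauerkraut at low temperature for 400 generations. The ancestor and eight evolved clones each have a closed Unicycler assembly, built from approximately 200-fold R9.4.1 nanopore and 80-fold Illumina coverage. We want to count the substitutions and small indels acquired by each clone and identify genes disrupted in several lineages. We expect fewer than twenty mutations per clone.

**Genome preparation.** Short-read polishing alone can leave dozens of errors per assembly, enough to outnumber the real mutations. Errors recurring in the same repeats could also imitate parallel evolution.

After confirming even Illumina coverage, we will therefore treat all nine assemblies with one medaka round, matched to the basecaller, followed by four NextPolish rounds. Medaka probably helps by correcting repeats that short reads cannot resolve. It temporarily adds errors by the thousand, chiefly homopolymer indels, but NextPolish should bring the total down to a handful. No mutations will be called from the intermediate files.

We chose NextPolish because indels matter for gene disruption. For substitutions alone, gains would be smaller, and Polypolish or POLCA would merit consideration.

**Mutation calling.** We will align each finished clone to the finished ancestor with MUMmer and tally substitutions and indels separately. Every candidate will be inspected in both read sets from clone and ancestor before its gene is counted.

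**Sensitivity check.** Since the benefit is unconfirmed in this species, we will repeat the analysis without medaka and examine calls that change.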